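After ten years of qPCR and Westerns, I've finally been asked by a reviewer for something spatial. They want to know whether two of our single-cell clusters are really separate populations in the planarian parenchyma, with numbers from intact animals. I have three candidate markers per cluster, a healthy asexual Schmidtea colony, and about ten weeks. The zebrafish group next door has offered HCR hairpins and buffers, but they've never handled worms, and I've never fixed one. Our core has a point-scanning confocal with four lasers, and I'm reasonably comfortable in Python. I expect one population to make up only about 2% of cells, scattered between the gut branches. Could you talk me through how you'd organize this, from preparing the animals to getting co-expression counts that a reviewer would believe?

I'd use whole-mount HCR, three markers plus DAPI per panel, permeabilized with DEEP-Clear S1 (THEED, Triton X-100, urea). S1 makes deep cells bright enough to count, whereas proteinase K mainly improves penetration. Order probes now (20 to 30 pairs each), matching your neighbors' amplifiers. Allow four weeks for piloting, three for imaging and three for analysis.

Starve 2 to 4 mm worms for a week. Remove mucus with 5% N-acetylcysteine (5 minutes), fix in 4% formaldehyde (20 minutes), dehydrate in methanol, rehydrate and bleach in formamide/peroxide. Incubate in S1 (30 minutes, 37°C), wash in SSCT and hybridize at 37°C with 16 nM probe (two hours usually suffices). Wash at room temperature for brighter signal, then amplify overnight. Mount in ProLong Glass, avoiding Scale S4, which can abolish fluorescence. If worms disintegrate, try NAFA fixation, retesting S1.

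Pair two markers from one cluster with one from the other, then reverse, so within-cluster overlap benchmarks detection. Set thresholds using no-probe controls. Cooler washes are less stringent, so also check marker-negative tissue.

Image predefined regions in six to eight animals at 40x with 1 µm steps, checking brightness against depth. Segmenting 10,000 nuclei each with Cellpose gives roughly 200 rare cells. Hand-check double positives blind, and report overlap per animal.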